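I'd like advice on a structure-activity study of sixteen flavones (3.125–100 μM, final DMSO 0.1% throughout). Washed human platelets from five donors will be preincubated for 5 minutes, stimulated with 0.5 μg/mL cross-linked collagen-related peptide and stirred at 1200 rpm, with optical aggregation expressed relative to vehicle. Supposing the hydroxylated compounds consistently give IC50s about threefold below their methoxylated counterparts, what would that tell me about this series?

I start with what the comparison holds constant. Donors, agonist, stirring and DMSO are shared, so their effects should largely cancel. What won't automatically cancel is anything belonging to the compound itself, because the vehicle contains no flavone and methylation changes physical properties as well as hydrogen bonding.

Could the two classes deliver different fractions of their nominal concentration? Methoxylated flavones are generally more lipophilic and might lose more to plastic or precipitation. To explain the whole gap, they would need to be only a third as available as their partners, consistently across pairs. Washing removes the plasma proteins that would be the largest sink, assuming albumin isn't added back, and hydroxylated flavones are often poorly soluble themselves. Methylation also tends to help membrane entry, which would work against the observed difference over a five-minute preincubation. I think a consistent threefold artefact is unlikely, though I would look at any curve that flattens early at high concentrations.

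I also wonder about colour, since hydroxylated flavones can be yellower. But they absorb mainly in the ultraviolet and violet, whereas aggregometers usually read red or near-infrared light, and a baseline set after compound addition accommodates a constant offset. That is very unlikely to shift an IC50 threefold.

So I would take the result as a real structure-activity relationship: in this series, free hydroxyls at the positions compared give about threefold greater potency than methoxy groups against GPVI-driven aggregation of washed platelets. I would report the IC50 ratio for each matched pair and favour those hydroxyls in the next designs. The result doesn't say whether the advantage comes from hydrogen bonding, smaller size or redox activity, nor does it identify the target or establish the same ranking in plasma.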